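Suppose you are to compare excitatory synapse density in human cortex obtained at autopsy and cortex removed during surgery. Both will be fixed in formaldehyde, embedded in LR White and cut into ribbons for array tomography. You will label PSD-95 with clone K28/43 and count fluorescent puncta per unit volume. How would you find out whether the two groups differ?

A hasty count would report that the autopsy cortex had lost nearly all its excitatory synapses, when the antibody had failed to label them.

**1. Why doesn't identical processing make the comparison fair?**

The tissues have different histories. K28/43 labels synapses well in surgical and mouse cortex, but in autopsy cortex prepared the same way it gives very sparse labeling with no specific signal. The cause is unknown. Some sibling clones, raised in the same immunization, still label synapses there, so an empty image cannot be read as an absence of synapses.

**2. What should you do before counting?**

Cut serial 70 nm sections of the autopsy material and of tissue known to stain well. Stain them side by side with your clone, an independent PSD-95 antibody and a synapsin antibody. Look for puncta that lie beside synapsin and usually span at least two sections. Disregard nuclear labeling and autofluorescent lipofuscin.

If both PSD-95 antibodies agree at synapses in both tissues, keep your clone. If only yours fails in the new material, screen its siblings, including archived ones, on that exact material. If both fail, examine preservation and processing before inferring any loss.

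**3. How should you choose the antibody for the final comparison?**

Start with K28/37, K28/74 and K28/77. All three label both autopsy and surgical cortex, and none is established as best. Judge them on your own autopsy sections. Blots and conventional immunohistochemistry are poor guides to array tomography, and a prescreen on embedded transfected cells cannot be counted on for autopsy tissue.

It is not established that even these clones recover the densities seen in surgical tissue, so state that limit beside any remaining difference. Choose one that passes the side-by-side staining, and count both groups with it.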